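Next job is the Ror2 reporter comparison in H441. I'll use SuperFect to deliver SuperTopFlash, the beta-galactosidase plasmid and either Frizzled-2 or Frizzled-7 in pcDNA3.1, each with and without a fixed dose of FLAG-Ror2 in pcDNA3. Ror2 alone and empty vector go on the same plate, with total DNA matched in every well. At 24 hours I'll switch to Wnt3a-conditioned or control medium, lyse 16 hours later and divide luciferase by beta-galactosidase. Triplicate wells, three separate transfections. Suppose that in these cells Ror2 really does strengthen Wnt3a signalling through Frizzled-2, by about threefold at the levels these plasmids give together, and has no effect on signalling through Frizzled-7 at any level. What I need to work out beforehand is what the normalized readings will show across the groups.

SuperTopFlash reports beta-catenin/TCF transcription, and dividing by beta-galactosidase corrects for delivery and lysate recovery. It does not measure Ror2 protein, which could differ between Frizzled partners. However, the threefold effect already applies at the levels these plasmids give together, and no amount of Ror2 affects Frizzled-7, so unequal expression cannot change this comparison.

Control-medium readings should be low, and Wnt3a should raise them, including in empty-vector wells through endogenous receptors. With Wnt3a, Frizzled-2 plus Ror2 should read roughly three times Frizzled-2 alone, while Frizzled-7 should read about the same with or without Ror2. Ror2 alone may exceed empty vector somewhat, to the extent that endogenous Frizzled-2 contributes.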